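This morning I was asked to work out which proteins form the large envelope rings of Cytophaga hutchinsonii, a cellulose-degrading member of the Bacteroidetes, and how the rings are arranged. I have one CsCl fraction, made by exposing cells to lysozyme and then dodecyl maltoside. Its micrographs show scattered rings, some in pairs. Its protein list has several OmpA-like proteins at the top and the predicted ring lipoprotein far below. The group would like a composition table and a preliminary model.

A quick table would present the most abundant proteins as ring components, when they may simply be passengers on undigested wall. Lysozyme applied to intact cells can apparently leave peptidoglycan fragments that gather OmpA-like proteins into particles, which then band with the target. I need a fresh preparation in which detergent comes first and digestion follows in the resuspended pellet.

1. I will lyse washed cells in 50 mM Tris pH 7.5, 150 mM NaCl, 0.5 M sucrose, 5 mM MgCl₂, nuclease, protease inhibitors and 1% dodecyl maltoside (DDM), allowing 45 minutes on ice.
2. I will clarify for 25 minutes at 10,000 × g and 4 °C, then pellet the supernatant's particles for 40 minutes at about 140,000 × g and 12 °C.
3. To digest the exposed wall, I will incubate that material for 15 minutes at 37 °C with 0.5 mg/mL lysozyme in 50 mM Tris pH 7.5, 500 mM NaCl, 1% DDM, 5 mM EDTA and protease inhibitors.
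4. I will pellet at high speed again, which should leave the passengers in the supernatant.
5. I will resuspend in 10 mM Tris, 500 mM NaCl, 1% DDM and 5 mM EDTA, bring CsCl to 30% (w/v), and spin for 17 hours at about 215,000 × g in a small swinging-bucket rotor.
6. I will wash out the CsCl by diluting fractions in buffer containing 500 mM NaCl and 0.5% DDM, pelleting and resuspending.

The wall explanation remains unproven, so I will test both orders on one divided culture, using gels, negative staining and mass spectrometry. If I can obtain a subunit deletion mutant, its preparation should lack the rings.

Before drawing a model, I will also try 0.3% lauryldimethylamine oxide, since pairs that separate there may be artificially stacked. Even clean rings may represent only part of the machine.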